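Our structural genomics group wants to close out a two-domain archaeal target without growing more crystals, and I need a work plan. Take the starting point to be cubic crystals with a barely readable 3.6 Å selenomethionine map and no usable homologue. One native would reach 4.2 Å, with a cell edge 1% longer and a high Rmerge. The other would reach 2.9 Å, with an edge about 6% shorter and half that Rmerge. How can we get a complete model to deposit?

Most pipelines would pick the 2.9 Å native and average it with the selenomethionine map. I would hold it back. In one or more two-domain proteins with cubic crystals, a partner shrunken that much reportedly produces maps nobody can interpret, whereas a roughly 4 Å partner within 1–2% reveals a domain that density modification alone does not. How widely this holds is unknown, so the plan includes a check.

Start by looking beyond the 4.2 Å set's Rmerge to its multiplicity and outer-shell I/σ. The advantage has only been seen when both are high. Scale it against the selenomethionine data to confirm that it is non-isomorphous, because a duplicate of the phased crystal contributes little.

Then do the step that matters most. Average between these two close cells, with a single crude mask and an assumed starting operator that you refine. Aim only to assign the domains, and accept that one may fit badly.

Run the same mask and protocol twice more, once with the 2.9 Å native and once without a partner, and compare chain connectivity. If neither native improves on the unpartnered run, go back over indexing, hand, mask and starting phases before invoking domain movement. If either does, carry the better map forward.

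Assuming that is the close-cell map, cut it into two domain densities and use each separately for molecular replacement in the 2.9 Å crystal. Coordinates or density will both place a well-modelled domain confidently. For a poorly modelled one, use density, which can give a borderline hit where rough coordinates miss. Try a top solution with Z near 6 if its rotation and translation leave it close to the confident one. Combine the phases, and start building only if both domains become interpretable.

Schedule the 4.2 Å averaging first, and reserve the 2.9 Å data for completing and depositing the model.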